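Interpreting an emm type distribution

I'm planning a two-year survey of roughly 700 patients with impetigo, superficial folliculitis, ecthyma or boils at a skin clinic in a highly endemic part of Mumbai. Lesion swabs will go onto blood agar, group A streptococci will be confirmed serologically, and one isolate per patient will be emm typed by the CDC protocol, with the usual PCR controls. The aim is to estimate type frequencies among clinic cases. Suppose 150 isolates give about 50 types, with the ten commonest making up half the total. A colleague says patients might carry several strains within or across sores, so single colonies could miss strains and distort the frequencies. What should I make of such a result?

I need to work out how the typed colonies could differ from the strains actually infecting these patients. One colony will certainly miss a second strain when there is one, but the aim is a distribution across patients. If picking is unrelated to type, a strain missed in one mixed infection gets picked in another, and the losses largely cancel.

Would they really cancel? They would fail to if a type were consistently the minority partner, or if its colonies were consistently less conspicuous. As a rough illustration, suppose a fifth of the 150 patients carried two strains. That leaves 30 untyped strains out of 180, probably spread over many types. A type at 5% has seven or eight isolates, and even if it accounted for five of the missed strains, its share would rise only to about 7%. That is within its sampling uncertainty of roughly three or four percentage points either way. To conceal a dominant type, mixing would have to be both common and strongly type-specific, and nothing here suggests that combination.

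I also wonder whether 150 isolates represent the rare types adequately. The 40 less common types share 75 isolates, fewer than two each, so many must be singletons and others will have gone unseen. That makes 50 a minimum and the exact ranking unstable. It also slightly flatters the top ten, because they were selected for having high counts. Neither effect undermines the finding of high diversity.

I would take the result as a reasonable estimate for culture-positive clinic cases: a highly diverse population in which the ten leading types account for only about half of isolates. One isolate per patient suits that aim. I'd report frequencies with intervals and note that within-patient diversity wasn't measured. Typing several colonies and sores would become necessary if you wanted to study mixed infection itself.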